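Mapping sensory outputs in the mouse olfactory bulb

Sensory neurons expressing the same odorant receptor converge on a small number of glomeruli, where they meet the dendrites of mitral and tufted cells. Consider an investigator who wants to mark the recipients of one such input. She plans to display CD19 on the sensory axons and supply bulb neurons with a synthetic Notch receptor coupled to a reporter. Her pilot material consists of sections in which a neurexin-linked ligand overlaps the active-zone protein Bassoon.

Enrichment shows where ligand is concentrated, but a small remainder elsewhere may be enough to activate a neighbor. This probably explains why, in Drosophila, well-localized neurexin fusions can mark projection neurons serving other glomeruli. A targeting domain must therefore be selected by its behavior toward known non-partners.

The bulb offers such cells, because a mature mitral cell typically sends its primary dendrite into one glomerulus. Express each candidate ligand in a single sensory class, and place the receptor and a membrane-bound reporter in mitral cells across many glomeruli. Follow each labeled primary dendrite, and count cells whose tufts lie outside the donor glomeruli. Reject ligands that give more such cells than driverless animals do. Also confirm that expected partners appear, staining for receptor if they do not, and retest after changing dose.

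Sensible first candidates, given their selectivity in flies, are synaptobrevin with ligand following its transmembrane segment and syndecan with ligand at its amino terminus. That evidence is narrow and laboratories disagree, so run this test before trusting either in mice. Novel connections require electron microscopy or paired recordings.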